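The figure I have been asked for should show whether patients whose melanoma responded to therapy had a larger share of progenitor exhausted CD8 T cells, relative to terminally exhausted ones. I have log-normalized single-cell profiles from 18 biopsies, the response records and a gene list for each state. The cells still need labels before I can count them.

Those shares depend on comparable scores. The binned controls in `score_genes` match abundant markers badly, shifting each list differently, so one label could absorb both states. I will use Adjusted Neighborhood Scoring instead. After pooling all the CD8 cells, I rank genes by mean expression and drop markers in the top 50. Each remaining marker gets the 100 consecutive genes, excluding its list, whose average best matches its mean. Per cell, I average marker minus control mean, then take the higher score. Before counting, I check that both scores center near zero.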